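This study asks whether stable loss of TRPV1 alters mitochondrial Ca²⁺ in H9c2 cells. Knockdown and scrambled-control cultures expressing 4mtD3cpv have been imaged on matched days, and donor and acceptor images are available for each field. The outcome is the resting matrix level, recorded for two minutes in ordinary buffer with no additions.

We will average each cell's background-corrected acceptor-to-donor ratio and compare groups using independent cultures as replicates. The more sensitive mito-R-GECO1 would be preferable for catching the small, early rise from an agonist-induced ER leak, which 4mtD3cpv can miss even while detecting ATP responses. Here nothing is added, and the comparison is between resting levels. A ratio suits that purpose because it largely cancels differences in sensor expression, which would confound single-wavelength brightness. We will therefore analyze the 4mtD3cpv data as collected and report the difference with its confidence interval.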